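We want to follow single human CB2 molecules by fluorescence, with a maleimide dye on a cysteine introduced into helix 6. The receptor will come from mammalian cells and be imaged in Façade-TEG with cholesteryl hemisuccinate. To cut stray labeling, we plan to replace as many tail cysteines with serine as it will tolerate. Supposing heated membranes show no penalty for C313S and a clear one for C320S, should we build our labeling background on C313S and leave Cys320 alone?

Choose the background by its stability after purification in your imaging detergent, and keep C320S among the candidates. Your membrane readings point the wrong way for this pair. C313S removes the palmitoylation site and makes CB2 much more fragile in Façade-TEG with cholesteryl hemisuccinate, whereas C320S costs little there. You could end up collecting traces from inactivated molecules.

From a single cell batch, purify wild type, each single tail mutant and the triple mutant. The triple deserves its own test, since it behaves consistently between membranes and detergent despite containing C313S. Incubate replicates at 42 °C in the presence of 10 μM CP-55,940, put aliquots on ice at matching times, and measure G protein activation. Rank the backgrounds by the proportion of their unheated activity that remains.

A good result speaks only for the construct tested, so repeat the comparison with wild type after adding the helix 6 cysteine. Check stray labeling on the background without that cysteine, as you normally would. Of the constructs that label cleanly enough, image the one that holds its activity best in detergent.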